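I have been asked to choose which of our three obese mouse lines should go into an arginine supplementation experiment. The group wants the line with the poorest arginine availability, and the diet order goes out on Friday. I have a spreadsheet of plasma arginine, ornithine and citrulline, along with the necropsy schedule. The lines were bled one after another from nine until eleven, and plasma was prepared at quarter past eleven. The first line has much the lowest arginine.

Ordinarily I would rank the lines by mean arginine/(ornithine + citrulline), but here that might just rank how long their blood waited. The first tubes sat for about two hours. Even on ice, that can take arginine from around 100 µM to under 20 and drive ornithine past 150, probably because arginase keeps working. I could end up supplementing mice that were never short of arginine.

I'll plot individual values against waiting time, looking for ratios under 0.1 and for ornithine replacing arginine while their sum holds steady. Still, line and delay are confounded, and tubes change too unevenly for me to correct them arithmetically.

So the order must wait for a fresh bleed. I'll alternate the lines, draw into EDTA, spin each tube the moment it is filled, and quick-freeze its plasma for −80°C storage. I'll record the timings and request deproteinization straight after thawing.

How often this conversion happens is unknown, so I'll also hold part of several draws per line under the old conditions. The choice of line will rest on the immediately separated portions.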